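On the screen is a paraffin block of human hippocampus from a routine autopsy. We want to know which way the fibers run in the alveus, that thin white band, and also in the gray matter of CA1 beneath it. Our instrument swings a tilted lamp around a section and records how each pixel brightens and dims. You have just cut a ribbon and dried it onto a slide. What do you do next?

Most of you would reach for the xylene, because you were taught that wax is background. You would still map the alveus, but CA1 would fade into noise, and a stain would rescue only some of it. So carry that slide straight to the instrument, wax and all, and set your exposure on it. Paraffin sections scatter strongly, probably through greater refractive index contrast, and give directions in both regions. This rests on few observations, so check that the CA1 pattern repeats in the next section. After that, you may dewax and stain.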